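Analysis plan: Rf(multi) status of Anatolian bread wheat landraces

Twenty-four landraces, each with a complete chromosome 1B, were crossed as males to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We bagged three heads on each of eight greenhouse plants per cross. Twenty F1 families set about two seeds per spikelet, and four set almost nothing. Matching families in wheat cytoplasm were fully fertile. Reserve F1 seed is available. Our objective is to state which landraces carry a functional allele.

In this cytoplasm, an F1 can be nearly sterile even though its single copy of Rf(multi) restores normally in the next backcross generation. Fertility in wheat cytoplasm implicates the alien cytoplasm but does not show that the landrace's 1BS is defective. We will accept the twenty fertile families as restored and classify the remaining four only after the following work.

1. Reserve F1 plants will serve as females in crosses to the 1RS.1BL maintainer. This direction retains kotschyi cytoplasm, and every intact 1BS in the resulting BC1 will derive from the landrace.
2. We will genotype forty seedlings per family with 1BS and 1RS markers and retain the 1B + 1RS.1BL class. Transmission through eggs is normal, so about twenty should qualify. The others lack the locus and would drag down the family mean.
3. Selected plants will share a bench with a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Heads will be bagged before anthesis, and each plant's score will be its seed count divided by its spikelet count on those heads.
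4. The primary comparison will be with the single-dose restorer, which should set roughly two seeds per spikelet against about three for full fertility. Comparable seed set will be classified as functional Rf(multi), whatever the F1 showed. We consider this the most probable outcome.
5. Families that remain sterile will undergo further backcrosses and testing with a second tester. Only consistent failure will be classified as nonrestoration, because the same chromosome can restore in one background and fail in another. Any proposed hybrid will be evaluated separately.

F2 ratios will not be used. Pollen lacking the restorer is at a disadvantage, so selfing may give far fewer sterile plants than one quarter.

Evidence for recovery is sparse and little replicated, and the mechanism is unknown. Each classification will therefore rest on that landrace's own progeny and apply only to this cytoplasm.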